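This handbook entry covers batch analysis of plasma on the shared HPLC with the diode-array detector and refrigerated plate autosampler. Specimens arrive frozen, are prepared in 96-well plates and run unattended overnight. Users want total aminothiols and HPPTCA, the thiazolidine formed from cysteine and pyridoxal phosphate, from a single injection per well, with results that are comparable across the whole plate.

Keep the sealed plate at room temperature for five hours after adding acid, before it enters the cold autosampler. HPPTCA is labelled during this wait. Loading at once would make its signal low and dependent on well order, although cysteine would look fine.

1. Spike pooled plasma with 1–100 µM HPPTCA for calibration, and include unspiked pool. The stock is unstable, so keep it dark at 4 °C and discard it after four hours.
2. Combine 50 µL of each plasma with 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Allow 15 minutes to reduce disulfides.
3. Dispense 10 µL of 0.1 M 2-chloro-1-methylquinolinium tetrafluoroborate (CMQT). Five minutes suffices to tag the free thiols.
4. Dispense 10 µL of 3 M perchloric acid, seal, mix and begin the five-hour wait. Acid probably opens the HPPTCA ring so that residual CMQT can capture its sulfur. Cooling, neutralization and reagent cleanup must therefore be avoided.
5. Pellet the protein at 12,000 × g for ten minutes at 4 °C, transferring to tubes unless the plate and rotor are rated for that force. The finished derivative lasts at least 48 hours at room temperature, so the tray needs no cooling.
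6. Run a C18 column with 0.1 M trichloroacetic acid, pH 1.7, and an eight-minute gradient of 11–40% acetonitrile. Monitor 355 nm, where HPPTCA appears ahead of the aminothiols.
7. Build the curve from peak heights after subtracting the unspiked pool, because plasma contributes its own signal.

The waiting time comes from one laboratory, and the temperature was not optimized. Before your first plate, sample one scaled-up preparation every hour and again next day to locate the plateau. Recheck after any change in temperature, acidity or CMQT excess. Plates run only for total aminothiols need no wait.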